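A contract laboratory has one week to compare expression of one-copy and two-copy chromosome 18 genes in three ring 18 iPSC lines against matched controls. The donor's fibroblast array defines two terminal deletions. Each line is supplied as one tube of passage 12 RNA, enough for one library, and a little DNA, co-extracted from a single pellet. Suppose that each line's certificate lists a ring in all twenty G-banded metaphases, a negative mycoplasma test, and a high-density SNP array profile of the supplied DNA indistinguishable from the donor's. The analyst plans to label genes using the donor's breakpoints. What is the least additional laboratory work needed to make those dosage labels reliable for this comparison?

The breakpoints come from fibroblasts, but the labels have to describe the cells that yielded this RNA, with reprogramming and twelve passages in between. Rings are unstable, so I need to consider whether dosage could have changed along the way without appearing on the certificates.

The most damaging possibility is loss of the ring followed by duplication of the normal chromosome 18. That would restore two copies of the supposedly deleted genes. Twenty ring-bearing metaphases argue against it, although dividing cells from a culture of unspecified passage would not settle the matter alone. The SNP array is stronger evidence. A rescued line would lose both deletions and become homozygous along the whole chromosome, so it could not look indistinguishable from the donor. Monosomy, a doubled ring or appreciable further erosion of its ends would likewise alter intensity or allele balance.

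Could the array describe different cells from those being sequenced? Here it was run on the supplied DNA, which came from the same pellet as the RNA. That closes the gap I would otherwise worry about. A small abnormal subpopulation could escape detection, but a few percent of rescued cells would move average dosage only slightly above one copy, leaving the labels useful for a bulk comparison. Another copy-number assay on that DNA would largely repeat what is already known.

I also wonder about genes straddling a breakpoint, but those are a matter of ordinary annotation from the existing coordinates. And if some one-copy genes are expressed at more than half the control level, that is a result of the comparison and does not make their labels wrong.

No additional laboratory work is needed. Label the genes using the donor's breakpoints and proceed with the libraries. I am confident in this because the matching arrays already establish dosage in the very pellets that supplied the RNA.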